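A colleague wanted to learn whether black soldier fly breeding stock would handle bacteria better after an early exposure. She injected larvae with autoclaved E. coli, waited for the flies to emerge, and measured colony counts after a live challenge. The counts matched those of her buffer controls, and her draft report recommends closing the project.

Inject larvae with live laboratory E. coli before abandoning the idea. Autoclaved cells may be cleared early, while an adult benefit seems to depend on stimulation that outlasts pupation. Use a tolerated dose of a tetracycline-sensitive strain, then challenge with a resistant one and count on tetracycline. Run untreated, buffer, autoclaved-cell and undegradable-bead groups in parallel. Protection from beads would suggest that the material needs to remain but need not be alive. The supporting evidence is slim and comes from mosquitoes, so let these comparisons decide for soldier flies.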